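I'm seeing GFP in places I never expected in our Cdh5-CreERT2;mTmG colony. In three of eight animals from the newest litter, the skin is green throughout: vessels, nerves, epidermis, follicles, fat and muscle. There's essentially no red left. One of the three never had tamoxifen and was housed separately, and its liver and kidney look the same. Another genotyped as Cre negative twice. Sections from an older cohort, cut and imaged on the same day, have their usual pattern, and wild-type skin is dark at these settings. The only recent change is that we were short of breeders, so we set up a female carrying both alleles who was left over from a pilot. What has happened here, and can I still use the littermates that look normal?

This is almost certainly germline recombination of the reporter in your new breeder. The tomato cassette was excised in some of her eggs, so those pups inherited an allele already switched to GFP in every cell. They need neither Cre nor tamoxifen to be green, which explains both your Cre-negative animal and your untreated one.

Check whether she received tamoxifen in the pilot, as that is the likeliest trigger. If she did not, tamoxifen carried over from treated cagemates or leaky CreERT2 activity in her germline could have done it. Her own skin may look entirely as expected. For confirmation, run a PCR specific for the recombined reporter on the Cre-negative pup. Routine mTmG genotyping generally does not distinguish the two forms, so it would not have warned you.

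The littermates are usable if they pass a quick screen, since each came from a different egg. Look at a fresh ear punch in both channels, ideally before induction. You want red tissue with no more than rare green endothelial cells, or green in the usual pattern if already induced. Exclude any with widespread or patchy green in epidermis, fat or muscle. Red alone is not enough to pass: if the father carries mTmG, a pup could have his intact copy alongside her recombined one and be both red and green throughout. For lineage tracing, also section an uninduced Cre-positive littermate, if one remains, to measure background.

If the cross includes a floxed gene, genotype every littermate for its deleted allele too, because it can recombine independently of the reporter.

Retire the female, keep the green animals out of breeding because the change is permanent and heritable, and screen any other litters she has had. Replace her with an animal that has never been exposed to tamoxifen, ideally crossing Cre-positive males to Cre-negative reporter females. Checking each ear punch under the microscope at weaning will catch any recurrence.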